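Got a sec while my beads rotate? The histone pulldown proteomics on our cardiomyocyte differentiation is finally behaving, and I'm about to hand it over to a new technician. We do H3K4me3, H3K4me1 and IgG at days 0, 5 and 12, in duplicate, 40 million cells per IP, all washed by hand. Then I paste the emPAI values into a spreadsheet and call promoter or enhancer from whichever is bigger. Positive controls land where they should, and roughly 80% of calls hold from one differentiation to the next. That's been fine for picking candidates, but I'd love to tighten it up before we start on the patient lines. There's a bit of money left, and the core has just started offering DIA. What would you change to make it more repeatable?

I'd replace emPAI and the "whichever is bigger" rule first. emPAI is a coarse, count-based measure, and a protein near 1:1 will flip sides by chance, which probably explains much of your unstable 20%. Reprocess your existing raw files for intensities in MaxQuant or FragPipe and see whether the flippers sit near a log ratio of zero.

For calls, require enrichment over IgG, then test H3K4me3 against H3K4me1 in limma with differentiation as a blocking factor. Twofold at 5% FDR is a reasonable starting point, with everything else labelled unresolved. Put that in a script so nobody has to paste anything.

Have the script flag PRC1 and PRC2 subunits as unreliable, especially at day 0. In stem cells they spread around repressed promoters with similarly low levels of both marks, so expect near ties, with PRC2 liable to lean falsely towards enhancers even in every replicate. This may differ in your cells, so check stage-matched ChIP-seq before picking one as a candidate.

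I'd spend the money on independent differentiations, at least three and ideally four. If cells or budget are tight, drop the time point you care least about. For the patient comparison, the number of donors matters more than repeats of one line, and isogenic controls help a lot.

DIA is worth a pilot, since it usually gives fewer missing values. Have the core run the same digests both ways, and switch if completeness and CVs improve. Otherwise, intensity-based DDA will serve you well. Try 10 and 20 million cells in that pilot too, as lower input would make extra replicates affordable. Then fix the method before the patient samples start.

Hand washing is fine if the volumes, times and temperatures are written down, so I'd only automate if the core already has a bead handler. Reserve one lot of each antibody, match chromatin input, and set pass criteria for fragment size, ChIP-qPCR enrichment and day 12 troponin T positivity. Variable differentiation can easily masquerade as a patient phenotype. Mix patients and controls within each batch, and randomise the run order.

Before you hand over, freeze a big batch of reference chromatin in single-use aliquots. You and the technician can process it side by side, and one aliquot per batch afterwards will reveal any drift.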